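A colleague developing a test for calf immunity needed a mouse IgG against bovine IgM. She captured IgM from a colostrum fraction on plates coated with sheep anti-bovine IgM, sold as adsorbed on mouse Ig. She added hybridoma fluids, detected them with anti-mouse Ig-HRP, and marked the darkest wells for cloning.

Those wells might merely contain mouse IgM. Even adsorbed anti-IgM serum can recognize μ chains across species, and her conjugate reports whatever mouse antibody gets caught. Before cloning, she should add a parallel screen using protein G-HRP, which passes over IgM. It needs an F(ab')2 coat because protein G binds whole sheep IgG, and an antigen-only blank because it also binds contaminating bovine IgG. She should favor antigen-dependent wells positive in both screens. Direct evidence is slight, so she should check her original coat with unrelated mouse IgM and no colostrum.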